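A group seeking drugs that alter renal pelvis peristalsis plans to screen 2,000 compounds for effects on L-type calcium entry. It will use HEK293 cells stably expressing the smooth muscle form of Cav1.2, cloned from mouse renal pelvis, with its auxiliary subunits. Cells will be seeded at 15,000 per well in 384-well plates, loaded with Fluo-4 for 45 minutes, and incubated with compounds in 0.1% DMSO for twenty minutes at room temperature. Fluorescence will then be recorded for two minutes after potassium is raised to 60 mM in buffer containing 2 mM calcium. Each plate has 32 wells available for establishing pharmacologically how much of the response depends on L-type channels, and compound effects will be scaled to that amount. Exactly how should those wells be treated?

What must these wells measure? I need the difference between the full potassium response and what remains with L-type channels blocked. The obvious choice is vehicle against a saturating dihydropyridine.

Could the block be incomplete because dihydropyridines prefer inactivated channels? That would worry me in strongly hyperpolarized cells, but HEK293 cells rest fairly depolarized, and smooth muscle Cav1.2 is particularly sensitive to these drugs. Twenty minutes with 10 µM nifedipine should be ample.

Could that concentration remove too much, or produce a signal of its own? Micromolar nifedipine can affect other channels, including potassium channels, but 60 mM potassium largely dictates the stimulated voltage, and endogenous voltage-gated calcium entry should be small beside that of the expressed channel. Any effect on resting calcium would be visible before stimulation. Lowering the dose would trade these small concerns for possible incomplete block.

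Would cadmium or calcium removal give a better floor? No, because both suppress other entry routes, and cadmium can itself brighten Fluo-4. An agonist such as Bay K 8644 would not define the dependent fraction either.

So how would I treat the wells? I would give 16 wells 0.1% DMSO and 16 wells 10 µM nifedipine in 0.1% DMSO, interleaved across the available positions. Both sets would receive the same dye loading, twenty-minute room-temperature incubation and 60 mM potassium challenge in 2 mM calcium as the test wells. Using baseline-corrected responses, I would define the vehicle mean as 0% inhibition and the nifedipine mean as 100%.

What do I expect? I am fairly confident that nifedipine will remove most of the response, leaving a small residual. My two precautions are to protect it from light and to include it in the potassium solution for those wells, so that the addition does not dilute it.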